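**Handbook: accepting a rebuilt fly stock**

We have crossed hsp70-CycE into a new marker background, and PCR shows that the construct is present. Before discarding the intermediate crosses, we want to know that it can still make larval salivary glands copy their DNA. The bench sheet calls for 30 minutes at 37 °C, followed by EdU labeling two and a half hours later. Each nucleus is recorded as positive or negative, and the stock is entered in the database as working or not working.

Essentially all salivary gland nuclei in a responsive hsp70-CycE stock incorporate EdU by two to three hours after a 37 °C shock, although they start at different times. That scatter, probably due to uneven recovery from a transcription block, matters when nuclei must be caught together at the start of S phase. Such work calls for 35 °C and dissection at 70–90 minutes. Here the score is simply positive or negative at two and a half hours. Early and late starters count equally, so follow the bench sheet.

1. Pick third instars that are about to pupate. Few of their nuclei still replicate naturally, whereas younger glands would label even with a dead transgene.
2. Set aside some larvae of the same stage without heating. They show how much labeling is background.
3. Put the rest in a moist, ventilated tube and hold them below the waterline at 37 °C for 30 minutes. Confinement stops them crawling away from the heat.
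4. Leave them at room temperature for two and a half hours, which gives slow nuclei time to begin. Do not go beyond about three hours, when induced and natural replication become difficult to tell apart.
5. Dissect both groups, incubate the glands in 4 µM EdU in PBS for 7–10 minutes, and fix at once. Equal exposure keeps the groups comparable.
6. Detect the EdU and counterstain the DNA, so that negative nuclei are counted too.
7. Divide positive nuclei by total nuclei for each larva. Accept the stock if nearly all nuclei label after heating and few label without it. If the controls label widely, repeat with older larvae, because natural endocycles may still be running.

Record the outcome as evidence that induction works. These slides contain mixed stages of S phase and cannot establish which sites replicate first.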